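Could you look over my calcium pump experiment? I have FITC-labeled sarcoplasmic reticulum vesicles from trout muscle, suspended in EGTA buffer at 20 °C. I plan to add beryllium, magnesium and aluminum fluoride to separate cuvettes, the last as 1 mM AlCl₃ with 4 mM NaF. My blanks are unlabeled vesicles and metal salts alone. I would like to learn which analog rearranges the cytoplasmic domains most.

I would keep aluminum out of that ranking. Your recipe can heavily quench FITC on the gastric pump, apparently regardless of conformation, and could hand you a false winner. Neither of your blanks brings dye and complex together, so both would miss it. Trout calcium pump needs its own test.

1. Record a true E2P reference, starting with 5 mM MgCl₂ and 5 mM phosphate. Confirm phosphorylation under your conditions.
2. In fresh cuvettes, try 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF.
3. After seven half-times, calculate 100 × (plateau − baseline)/baseline, allowing for drift and dilution. Judge direction and amplitude against your reference, without treating brightness as distance moved.
4. Add every complete mixture to free dye and denatured labeled vesicles, checking pH.

Bring aluminum back only if both stay unchanged at a dose that fully inhibits p-nitrophenyl phosphate hydrolysis. Otherwise, use a structural method. Please don't subtract the quenching, since attached dye may behave differently from free dye.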